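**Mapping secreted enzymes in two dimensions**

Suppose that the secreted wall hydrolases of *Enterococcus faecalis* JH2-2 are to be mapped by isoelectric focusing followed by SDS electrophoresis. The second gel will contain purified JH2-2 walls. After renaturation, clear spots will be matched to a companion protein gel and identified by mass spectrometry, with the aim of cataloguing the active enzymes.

The critical detail is that parental walls are the only substrate. Better separation still leaves detection dependent on clearing, and in ordinary JH2-2 zymograms these walls miss AtlE. The enzyme does clear autoclaved cells of the poorly cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* mutant. A looser wall is the probable reason, although preparation and renaturation could account for the difference.

Grow this mutant and its parent to an OD600 of roughly 0.3 and autoclave the cells. Treat half of each with trichloroacetic acid, wash, and cast equal amounts in four separate gels. Stripped cells must never be the sole substrate: in suspension, removing wall polymers favours some hydrolases but prevents digestion by AtlE.

Include positive and negative controls, and a side lane containing 20 µL of overnight supernatant to check for activity lost during focusing. Renature in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton for 72 hours at 37°C. Compile the spots from all four substrates as a minimum catalogue, and verify assignments by deletion and complementation.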